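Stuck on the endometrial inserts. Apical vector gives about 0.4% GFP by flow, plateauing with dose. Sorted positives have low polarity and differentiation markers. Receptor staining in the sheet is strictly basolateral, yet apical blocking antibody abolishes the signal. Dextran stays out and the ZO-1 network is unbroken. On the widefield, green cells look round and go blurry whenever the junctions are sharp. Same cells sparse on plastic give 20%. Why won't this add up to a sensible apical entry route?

Your green cells are probably sitting on top of the monolayer. Round cells that blur when the junctions are sharp lie in another focal plane, and extruded or never-integrated cells lose polarity, exposing their receptor to both vector and apical antibody. That would explain the blocking, low markers and intact barrier, while their limited number explains the plateau. The 20% on plastic fits exposed receptor too, so you may have no apical entry into the polarised sheet.

- Take confocal stacks with nuclei, actin, ZO-1 and receptor, in steps of 1 µm or less, washing gently and mounting with a spacer. Inspect each positive in XZ and YZ views. I expect GFP cells above continuous junctions, with monolayer cells beneath. Add cleaved caspase-3 to see whether they are dying.
- Wash parallel inserts thoroughly before dosing or just before harvest, and examine the washings. Fewer positives would support this, although firmly attached cells may stay put.
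- Dose after brief EGTA treatment, or basolaterally if the pores pass your vector. A large rise would confirm that receptor access is limiting.

Mitotic cells also round up apically, so check phospho-histone H3 if the positives remain embedded. Cells infected first and extruded afterwards are less likely here, but would look the same and mean real entry. Before dismissing them, compare overlying cell numbers on dosed and undosed inserts and image from the first appearance of GFP. Extra overlying cells after dosing, or positives that start in the sheet and later appear above it or in washings, suggest extrusion.

Next time, wash off unattached cells after seeding. Report integrated GFP cells as a percentage of all integrated cells and tally overlying ones separately, since flow and maximum projections pool both populations.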